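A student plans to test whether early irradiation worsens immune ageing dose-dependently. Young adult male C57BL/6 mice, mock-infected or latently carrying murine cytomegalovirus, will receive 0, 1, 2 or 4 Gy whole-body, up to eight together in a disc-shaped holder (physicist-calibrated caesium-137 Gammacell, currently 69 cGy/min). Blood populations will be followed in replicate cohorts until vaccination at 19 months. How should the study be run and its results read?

Let's begin with exposure. At 69 cGy/min, 1, 2 and 4 Gy take about 1.4, 2.9 and 5.8 minutes, so time in the holder rises with dose. Confinement releases corticosterone, which lowers blood lymphocytes even without radiation. That could colour an early bleed, but a few extra minutes are very unlikely to leave a mark at 19 months, and we can easily equalise them.

Now we ask what the blood readout responds to. A falling naive T cell percentage can mean fewer naive cells or simply more memory cells. Cytomegalovirus inflates memory CD8 populations enough to mimic ageing at 0 Gy, while acute killing and repopulation can mimic it for weeks to months after irradiation. We therefore need absolute counts, and comparisons against age-matched 0 Gy mice of the same infection status.

What could hide an effect? If the most damaged mice die before vaccination, we test the healthier survivors. These doses are well below acute lethality, so this is unlikely to dominate, but we should record deaths and tumours by group.

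So we can run the design as planned. We establish latency, allocate doses, and load cagemates together to avoid fighting between unfamiliar males. Everyone, including shams, spends about six minutes in the holder at the same time of day, with loading that matches the calibration. We house infected mice separately, count blood populations through recovery and ageing, then measure vaccine-specific T cells and antibody, including young vaccinated controls to show that the assay detects ageing.

We read dose, infection and their interaction. A graded deficit that persists after recovery, together with poorer vaccine responses, supports worsened immune ageing. If there is no lasting effect, we will still see early dose-dependent depletion, followed by convergence on the matched shams and similar vaccine responses across doses.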